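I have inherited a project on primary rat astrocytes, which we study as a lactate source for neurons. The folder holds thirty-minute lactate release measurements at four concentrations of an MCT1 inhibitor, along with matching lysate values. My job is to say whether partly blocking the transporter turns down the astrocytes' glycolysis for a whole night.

I should compare overnight release slopes with measured permeability, following intracellular pH throughout. Short readings may precede compensation by accumulating lactate, and lysates cannot exclude slight acidification slowing glycolysis.

I'll preload lactate, remove it quickly under inhibitor, and take permeability as initial pH recovery rate times intrinsic buffering capacity, divided by [H⁺]in[lactate]in. If release falls proportionally without cellular acidification, export is probably limiting.

Precedent won't settle this. Pancreatic cancer cells can compensate, breast cancer and osteosarcoma cells may stay slowed, and mouse T cells tolerate lactate poorly. I'll challenge my astrocytes with added L-lactate too.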